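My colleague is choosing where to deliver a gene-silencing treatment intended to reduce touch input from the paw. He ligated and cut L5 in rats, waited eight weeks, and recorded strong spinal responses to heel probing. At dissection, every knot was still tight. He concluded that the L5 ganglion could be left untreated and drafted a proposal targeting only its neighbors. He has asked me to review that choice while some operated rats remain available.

The choice is premature, because a tight knot does not prove disconnection. L5 axons can detour around it and regain the paw within three to four weeks, so his treatment could miss a working pathway. In the remaining rats, he should examine the ligature's ventral side under magnification for a translucent or whitish strand. He should then record from centrally cut filaments across most of the L5 dorsal root, as a terminal procedure, while stimulating the sciatic nerve and probing the heel. If heel probing activates them, he cannot exclude L5 as disconnected.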